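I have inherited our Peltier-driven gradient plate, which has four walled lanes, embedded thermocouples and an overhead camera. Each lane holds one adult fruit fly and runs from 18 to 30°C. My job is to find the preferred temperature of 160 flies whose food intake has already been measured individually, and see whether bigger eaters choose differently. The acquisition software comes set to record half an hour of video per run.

What I need from each lane is the place where the fly settles. A solitary fly generally gets there in about three minutes, so one photograph then should tell me what a long video would. I will match each position to that lane's thermocouple calibration and skip tracking.

The default would cost me more than patience. Allowing two minutes for reloading, 40 half-hour runs take over 21 hours. Flies choose warmer spots as their day advances, so all-day sessions would mix clock time into the comparison with feeding. Five-minute cycles give 4 × 120 ÷ 5 = 96 flies per two hours. Two mid-afternoon sessions will cover everyone, with big and small eaters mixed across lanes and runs.

The three-minute figure has a narrow evidence base, and my lanes differ from a standard runway. Before committing, I will compare readings at 3, 10 and 20 minutes, starting with a dozen flies per duration. I will extend the wait only if the drift is large enough to matter beside the difference I hope to detect.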